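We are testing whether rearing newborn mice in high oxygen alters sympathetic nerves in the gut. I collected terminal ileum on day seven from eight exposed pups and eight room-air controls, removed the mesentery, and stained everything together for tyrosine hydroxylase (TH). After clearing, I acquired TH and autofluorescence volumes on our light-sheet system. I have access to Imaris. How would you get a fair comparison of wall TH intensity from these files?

Begin by finding out where each specimen still has all its layers. The outer muscle sometimes separates, taking the densely innervated myenteric plexus along, and ordinary images hardly reveal it. A region at a preset position could land on such a patch.

1. Have someone disguise the groups, then run Surfaces on both channels over each full segment.
2. View every side for steps down to submucosa. Separate layer colors help, and slices settle uncertain areas.
3. Crop to wall containing complete myenteric and submucosal plexuses, or reject the specimen if none exists. Weak staining alone is no reason to crop.
4. Display TH and excise bundles that run in from outside. They can survive mesentery removal and inflate the mean. Avoid a brightness cutoff, which could take plexus too.
5. Mask the original TH data, excluding lumen and mucosa, and calculate summed intensity over mask volume.

The size of these errors is unmeasured, so compare trimmed with untrimmed results, and excluded fractions between groups. Intensity also reflects enzyme content per axon, so measure fiber length before claiming nerve loss.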